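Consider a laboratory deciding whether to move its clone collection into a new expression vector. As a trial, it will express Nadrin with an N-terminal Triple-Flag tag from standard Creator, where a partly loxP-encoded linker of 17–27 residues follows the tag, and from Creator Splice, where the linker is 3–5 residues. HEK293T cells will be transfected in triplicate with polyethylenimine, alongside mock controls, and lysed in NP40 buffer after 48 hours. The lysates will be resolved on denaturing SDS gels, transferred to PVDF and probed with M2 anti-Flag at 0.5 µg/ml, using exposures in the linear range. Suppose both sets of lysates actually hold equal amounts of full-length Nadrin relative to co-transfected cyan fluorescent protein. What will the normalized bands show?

The normalized bands will be about equally intense for the two vectors, within the scatter of our triplicates, and the mock lanes will have no Nadrin band.

We might wonder whether the linker changes how well M2 sees the tag. For that to happen, one linker would have to alter the epitope or hold it out of the antibody's reach. Both proteins, however, carry the same complete Triple-Flag sequence at the N terminus, and SDS has unfolded them before transfer, so any masking in the native protein is largely lost. The linkers differ by 12–24 residues, or roughly 1–3 kDa, which is too little to affect transfer appreciably for a protein as large as Nadrin. At most, we may see the standard Creator product run slightly higher.

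Because our exposures are in the linear range, equal amounts give equal signals, and normalizing to cyan fluorescent protein accounts for transfection and loading. We should obtain a Splice-to-standard ratio close to one, correctly showing that the vectors yield equivalent amounts of Nadrin.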